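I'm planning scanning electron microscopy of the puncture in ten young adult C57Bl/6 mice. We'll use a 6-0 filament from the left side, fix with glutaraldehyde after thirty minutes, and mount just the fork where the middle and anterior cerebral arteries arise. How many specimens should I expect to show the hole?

You are keeping only the far end of a path that the filament travels out of sight. A stiff tip tends to hold its line when a soft tube changes direction, so it may never finish the journey.

On this path, the internal carotid swings through roughly 55° soon after entering the skull. Expect only a small minority of your forks to contain a hole, perhaps one or two, though the evidence is thin. The rest could be mistaken for failed perforations.

In this strain the filament usually seems to exit through the proximal intracranial carotid, with the bend as the probable cause. The position varies from mouse to mouse, and probably with strain and filament gauge. Sever the artery under direct vision, flush with the carotid canal's inner opening, and mount its full length with the fork and both branch stumps attached. Scan from the canal end, and examine the remnant in the bone whenever you find no complete hole.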